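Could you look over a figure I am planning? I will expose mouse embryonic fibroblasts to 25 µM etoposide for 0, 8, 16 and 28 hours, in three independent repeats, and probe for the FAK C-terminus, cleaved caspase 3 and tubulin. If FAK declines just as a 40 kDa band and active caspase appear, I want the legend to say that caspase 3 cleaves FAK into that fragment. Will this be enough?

No, matching time courses cannot establish cleavage. Etoposide makes these fibroblasts produce FRNK, a 40 kDa protein that your antibody also recognizes, from its own induced transcript. FAK falls and caspase 3 activates at the same time, so your figure would look convincing even though the band is not a fragment.

Obtain cells that lack FAK but retain the internal transcription unit, such as Fak exon 15 knockouts, and add them to the time course. Expect the band to appear there too. If it does, remove cleavage from the legend and test for FRNK's unique noncoding exon by RT-PCR.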